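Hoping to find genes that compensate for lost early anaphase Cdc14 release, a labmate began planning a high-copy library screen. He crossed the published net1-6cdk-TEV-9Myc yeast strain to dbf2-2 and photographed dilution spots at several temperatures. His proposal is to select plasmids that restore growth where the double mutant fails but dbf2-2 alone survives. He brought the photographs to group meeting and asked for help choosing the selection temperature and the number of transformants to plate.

The review advised settling the strain first. His selection assumes that losing the phosphosites makes dbf2-2 sicker. That enhancement is reported for the tagged allele, but untagged net1-6cdk suppresses dbf2-2. He could spend the screen collecting plasmids that relieve a tag-dependent defect. Healthy growth with tagged wild-type NET1 would not exclude this, since the tag may matter only on mutant Net1.

He should amplify the substitutions without the tag and move them into native NET1 by delitto perfetto, replacing a counterselectable cassette in a diploid. After sequencing the whole gene through its native stop and confirming that early Cdc14 release is still blocked, he should repeat the cross and germinate at 23°C. Several double mutants should then be spotted in tenfold steps beside single-mutant siblings, on both sides of the dbf2-2 limit.

If the clean allele suppresses, his selection window does not exist and the screen needs redesigning. Because the reversal rests partly on unpublished observations, he should include tagged and untagged forms of both NET1 alleles on those plates.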